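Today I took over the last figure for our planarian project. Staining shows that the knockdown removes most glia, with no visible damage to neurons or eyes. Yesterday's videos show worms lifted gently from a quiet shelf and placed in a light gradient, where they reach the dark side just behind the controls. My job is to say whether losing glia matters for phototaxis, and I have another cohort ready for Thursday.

Writing "glia are dispensable" would mistake success at rest for success under load. These animals may lag or fail only after prolonged stimulation that leaves controls unaffected. On Thursday I will film a five-minute baseline, shake both groups for 20 minutes at 50 to 100 rpm under direct LED light without warming them, and immediately film again. Tapping the dish is no safe substitute. Counting every worm, I will ask whether progress toward darkness drops more in knockdowns than in controls. Support for the settings is thin, so spare controls will try them first.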